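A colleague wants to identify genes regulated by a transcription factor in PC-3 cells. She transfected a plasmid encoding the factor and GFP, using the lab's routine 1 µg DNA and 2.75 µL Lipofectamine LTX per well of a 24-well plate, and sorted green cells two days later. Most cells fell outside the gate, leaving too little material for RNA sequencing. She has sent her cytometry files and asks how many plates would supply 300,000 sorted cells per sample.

The GFP-positive fraction reflects both plasmid delivery and the cells' response to that plasmid. PC-3 takes up DNA readily and mounts antiviral defenses that probably curb expression. Her routine dose may therefore be far above the optimum, and simply adding plates would carry that loss into every sample. Much less DNA could raise the positive fraction by half or more.

She should do the following before fixing the plate count.

1. Seed 50,000 cells per well and transfect triplicates with 1, 0.5, 0.25, 0.1 and 0.05 µg plasmid. The likeliest choice is 0.1 µg.
2. Retain 2.75 µL lipid at every dose, and add no empty vector to equalize mass. Carrier is untested here, but it would restore the foreign DNA load.
3. Collect viable counts, positive fractions and brightness at 24 and 48 hours. Calculate yield per well as viable cells × positive fraction, and select the lowest dose on the yield plateau that is bright enough to sort.
4. Assay IFNL1 by RT-qPCR, or secreted interferon lambda by ELISA, at each dose and with lipid alone. Downstream antiviral genes are poor guides because many remain induced even with little DNA. For the same reason, her sequencing control should receive an equal dose of control plasmid.
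5. Test leaving serum in during transfection for a modest possible gain. If yield remains inadequate, try electroporation, which can give more positives with less immune induction.

She can then calculate wells per sample as 300,000 ÷ (yield per well × fraction recovered by the sorter), and divide by 24 for plates.

The pilot matters because support for the low dose is limited to one line, reagent and reporter. Any improvement could also come from better complexes at the higher lipid-to-DNA ratio, so it would not prove an immune mechanism.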